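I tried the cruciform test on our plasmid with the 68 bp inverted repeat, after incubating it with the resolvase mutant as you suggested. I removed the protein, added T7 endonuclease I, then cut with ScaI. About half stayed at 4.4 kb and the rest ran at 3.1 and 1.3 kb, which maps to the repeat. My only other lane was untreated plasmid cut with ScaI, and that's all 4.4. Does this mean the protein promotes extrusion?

Not yet. The bands show cutting at the repeat, but a 68 bp inverted repeat can extrude on its own in supercoiled plasmid, and your control never saw T7 endo I. The mutant could also have cut the repeat itself, giving the same fragments.

Run four samples from one prep, with identical incubations and cleanup, and finish each with ScaI:

- Buffer alone without T7 gives the background.
- Buffer alone with T7 measures spontaneous extrusion, which is my first suspect.
- Mutant without T7 reveals cleavage or resolution by the protein.
- Mutant with T7 supports your idea if cutting reproducibly exceeds those two contributions combined.

Remove protein with SDS and proteinase K at room temperature, then clean up without heating, since warmth encourages extrusion. Try 1 to 2 units of T7 per 200 ng for 2, 5 and 15 minutes, because cruciforms can keep forming during the digest, and remove it before adding ScaI. Also run an uncut aliquot after the protein step, as nicking or relaxation removes the supercoiling that holds a cruciform out.

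If the buffer control is already near half cut, you have little room to see stimulation. Make a fresh prep kept cold, ideally without alkaline lysis, or use topoisomerase I and ethidium to prepare less supercoiled DNA that barely extrudes unaided.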